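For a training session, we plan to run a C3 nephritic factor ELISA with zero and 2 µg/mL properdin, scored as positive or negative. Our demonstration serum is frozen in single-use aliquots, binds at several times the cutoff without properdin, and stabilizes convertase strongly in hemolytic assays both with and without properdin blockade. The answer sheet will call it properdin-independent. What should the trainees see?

Pairing a functional label with a pass at one dose usually makes me pause, because a threshold can hide a large loss. Properdin-inhibited nephritic factors often pass this very ELISA, despite working in serum only when properdin is blocked.

For that confusion to arise, though, the label must depend on the binding score. Your serum stabilizes convertase under both conditions, which is what independence means.

Expect positive wells at both concentrations. The signal will probably be somewhat lower with properdin, which reduces the binding of independent antibodies too. Limited evidence suggests a loss of around a fifth, leaving your sample comfortably above cutoff. Run the two conditions as planned, and keep "properdin-independent" on the answer sheet, with the hemolytic result as its basis.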